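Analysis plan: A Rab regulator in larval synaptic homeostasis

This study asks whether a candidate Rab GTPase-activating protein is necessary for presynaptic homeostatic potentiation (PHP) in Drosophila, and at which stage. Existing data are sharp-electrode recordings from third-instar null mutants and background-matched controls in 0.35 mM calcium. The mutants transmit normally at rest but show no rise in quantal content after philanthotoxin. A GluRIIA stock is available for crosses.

**Primary test.** The conclusion will rest on new recordings at 1.5 mM calcium, because enlarging the existing dataset cannot reveal PHP that is induced but unexpressed in low calcium. Both genotypes will receive toxin or vehicle, with magnesium fixed. Two-electrode voltage clamp will prevent nonlinear summation from masking deficits.

**Endpoint.** Quantal content equals mean evoked amplitude divided by mean miniature amplitude. Within each genotype and concentration, compensation is complete when its fold increase matches the fold decrease in miniatures. Baseline release will be reassessed.

**Staging.** If mutants compensate, we will add 0.5, 0.7 and 1.0 mM. We will also incubate with toxin at 0.3 mM and record immediately upon transfer to 1.5 mM, limiting time for fresh induction. GluRIIA double mutants will be compared with the candidate mutant alone at both concentrations.

**Decision rules.** Neither outcome is assumed, since recovery is documented for few genes. Recovery with full compensation after transfer will be reported as calcium-sensitive expression. Failure throughout, alongside compensating controls, will be reported as a requirement over the tested range, with the stage undetermined.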